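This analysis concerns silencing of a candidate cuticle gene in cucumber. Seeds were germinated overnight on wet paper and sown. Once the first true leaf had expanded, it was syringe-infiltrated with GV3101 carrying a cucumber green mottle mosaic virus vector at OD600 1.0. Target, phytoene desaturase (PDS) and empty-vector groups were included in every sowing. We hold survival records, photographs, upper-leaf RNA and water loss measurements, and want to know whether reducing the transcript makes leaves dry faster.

Analyse the experiment as performed, comparing target plants with empty-vector plants and accepting OD600 1.0 as a routine setting. Excess density would be a leading concern had germinated seeds spent many hours in the bacteria, because silencing then often peaks in much weaker suspensions. These plants were inoculated by syringe through an expanded leaf, so no preliminary density series is called for.

First, report survival and the proportion of treated PDS plants with bleached new leaves in each sowing. Check the empty-vector photographs for similar discoloration.

Second, quantify knockdown by RT-qPCR, since bleaching frequency does not measure its strength. Calculate ΔCt as target Ct minus reference Ct, and subtract the mean empty-vector ΔCt from the same sowing to obtain ΔΔCt. Report relative expression as 2^(−ΔΔCt), provided both assays amplify with near-complete efficiency.

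Third, model water loss rate against construct, with sowing as a block and the plant as the unit. Give the difference and its 95% confidence interval. Faster drying accompanied by confirmed knockdown will support a role for the gene.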